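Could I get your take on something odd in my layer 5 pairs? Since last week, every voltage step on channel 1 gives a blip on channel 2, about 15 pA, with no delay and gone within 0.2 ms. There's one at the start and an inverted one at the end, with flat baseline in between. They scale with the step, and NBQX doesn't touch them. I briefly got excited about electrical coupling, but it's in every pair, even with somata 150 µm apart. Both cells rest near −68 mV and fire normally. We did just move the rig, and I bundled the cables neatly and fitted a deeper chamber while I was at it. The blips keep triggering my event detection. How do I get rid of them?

That's capacitive crosstalk between the channels. It follows the rate of voltage change, hence the opposite blips at each edge, whereas a gap junction would pass current throughout the step. Both of your changes could cause it, as could the move itself.

- The bundled cables are my first suspect. Separate the two headstage cables, and route channel 1's command lead away from channel 2's leads.

- The deeper bath immerses more glass, increasing pipette capacitance and coupling. Lower the fluid to 1 to 2 mm above the slice, or as low as the objective allows, and coat the shanks with Sylgard or wax if needed.

- A ground may have loosened. Check and rechloride the bath reference, since a high resistance there couples the channels.

To find which, put a separate model cell on each headstage and step channel 1. A blip that persists implicates the wiring, so unbundle while watching it. If it's absent, go back to a pair and lower the bath while stepping. Grounded foil between the holders helps with any remaining coupling through the air.

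A small residual is normal. Exclude about 0.5 ms after each command edge from detection, blanking before any digital filtering so that the blip doesn't spread. That should spare synaptic responses, which arrive later, and it also makes last week's recordings usable.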